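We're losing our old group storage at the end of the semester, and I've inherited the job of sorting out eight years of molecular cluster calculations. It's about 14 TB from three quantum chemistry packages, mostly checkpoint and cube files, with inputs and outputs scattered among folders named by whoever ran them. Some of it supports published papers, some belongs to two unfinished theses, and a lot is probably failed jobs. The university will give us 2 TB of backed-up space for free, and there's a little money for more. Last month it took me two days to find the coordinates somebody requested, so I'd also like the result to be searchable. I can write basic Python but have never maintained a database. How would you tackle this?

I'd keep all inputs and outputs, drop most checkpoints and cubes, and index everything in a CSV file. That will probably fit in 2 TB without needing a database.

1. Make the old folders read-only and list every file's path, size, owner and date with Python. Total the sizes by type.
2. Ask the authors and both thesis students to identify their folders by a fixed date.
3. Keep and compress all inputs, outputs, coordinates and scripts, including failed jobs, which cost more to sort than to store. Preserve the original paths.
4. Keep the thesis checkpoints, those from expensive published calculations, and any without a matching output. Keep cubes only for published figures or where they can't be regenerated.
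5. Parse the outputs with cclib, testing each package first. Record formula, method, basis, charge, energy, completion status, paper and path, and export each final geometry as an XYZ file.
6. Copy with rsync, verify checksums and test a few retrievals. Get your PI's approval of the deletion list a month before the deadline.

Spend the money on a year of cold storage for anything doubtful, checking retrieval fees, or on two large drives kept separately. Finally, give each paper its own folder of coordinates, so the next request takes minutes.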